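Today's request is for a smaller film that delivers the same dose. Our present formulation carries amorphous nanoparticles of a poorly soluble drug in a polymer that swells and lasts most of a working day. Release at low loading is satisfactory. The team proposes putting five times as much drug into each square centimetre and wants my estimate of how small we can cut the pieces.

Most people would scale released mass by the square root of loading and call unchanged mass the worst case. I cannot promise even that. Amorphous drug may supersaturate a lingering gel and precipitate there, so a richer film can deliver less.

Before choosing a size, I will measure both loadings side by side and compare milligrams released per square centimetre. If that figure drops, my first move is a faster-disintegrating matrix, since plasticizer swaps and small additions are unlikely to help. The evidence is limited, so intermediate loadings must show where our own limit lies.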